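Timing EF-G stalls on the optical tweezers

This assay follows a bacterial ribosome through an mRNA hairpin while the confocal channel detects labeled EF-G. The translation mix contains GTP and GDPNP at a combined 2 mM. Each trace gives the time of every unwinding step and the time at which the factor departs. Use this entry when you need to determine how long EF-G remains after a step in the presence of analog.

1. Run 0, 0.2, 0.8, and 1.5 mM GDPNP, making up the total with GTP. Bound EF-G apparently escapes by trading analog for GTP, so one mixture cannot establish an intrinsic lifetime.
2. Record for minutes under dim light, because analog-rich stalls may last severalfold longer and bleaching hides this.
3. Fit each mixture's unwinding-to-departure times to two exponentials, since sharing the slow lifetime would erase its trend.
4. Compare slow fractions and lifetimes. More frequent stalls alone fit a fixed lifetime, whereas longer ones support exchange and require reporting the ratio.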